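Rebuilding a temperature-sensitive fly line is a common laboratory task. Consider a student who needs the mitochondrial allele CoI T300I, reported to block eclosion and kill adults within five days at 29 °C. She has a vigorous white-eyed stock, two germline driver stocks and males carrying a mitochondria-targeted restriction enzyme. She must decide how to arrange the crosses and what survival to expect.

The usual approach, mutating a standard stock and checking CoI, will probably yield healthy flies. Lethality requires an otherwise harmless variant in another mitochondrial gene, CoIII leucine 109, whereas most stocks carry a rescuing proline. She should sequence each candidate's mitochondrial coding region, including the drivers, and choose the closest match to the original mutant that is homoplasmic for leucine. That stock must supply the mothers throughout, because males cannot introduce the variant. Only after confirming both sites and homoplasmy should she predict early death, which a small pilot can then verify.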